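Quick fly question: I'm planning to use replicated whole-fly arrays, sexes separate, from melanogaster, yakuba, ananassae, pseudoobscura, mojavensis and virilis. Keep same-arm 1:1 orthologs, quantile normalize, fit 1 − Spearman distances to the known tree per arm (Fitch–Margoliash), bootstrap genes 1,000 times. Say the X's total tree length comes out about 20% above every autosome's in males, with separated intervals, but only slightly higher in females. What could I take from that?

I'd first ask what the probes and processing do besides report abundance. Probe mismatches could turn faster X sequence evolution into apparent expression divergence. Species-specific probes largely remove that, and any remaining probe or labelling bias should affect both sexes, making it a poor explanation for a mainly male excess. Quantile normalization preserves ranks within each array, and a uniform dosage shift of the X would also leave its within-arm ranks unchanged.

Grinding whole flies mixes tissues, so species differences in testis and accessory gland size enter the male distances. However, the X is relatively poor in strongly male-biased genes, so this does not obviously favour a longer X tree. A narrower spread of male X expression could make ranks easier to shuffle, but it would take roughly a 10% smaller standard deviation than on every autosome to explain your excess. That is worth checking through per-arm spreads and replicate distances, though I wouldn't presume it.

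Finally, Muller element D is X-linked in pseudoobscura. Counting it as autosomal affects one branch of one arm and cannot explain the X exceeding all the others. You can confirm that by dropping the species.

I'd take the result as good evidence of faster-X divergence in whole-fly expression ranks, clear in males and weak or unresolved in females. Bootstrap the male-minus-female difference in X-to-autosome ratios before claiming a sex difference. The pattern fits selection on recessive variants exposed in hemizygous males, but it does not distinguish that from relaxed constraint or gene-specific changes in dosage compensation.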